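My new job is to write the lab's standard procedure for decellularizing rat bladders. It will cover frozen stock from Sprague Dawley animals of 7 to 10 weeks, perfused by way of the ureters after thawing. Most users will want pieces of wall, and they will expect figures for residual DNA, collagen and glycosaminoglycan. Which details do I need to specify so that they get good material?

The outlet matters most. My instinct would be to let the bladder balloon and overflow through the urethra, to push detergent into the wall. Yet that leaves twice to three times the DNA, per wet weight, that remains when fluid escapes through a cut apex. It also lowers collagen by a third to a half and glycosaminoglycan by half or more, whereas an opened bladder stays near native for both. I can only guess at the mechanism, but I don't need it to write the steps.

First, I cut the apex off the thawed bladder. Second, I connect both ureters to a pump running at 3 ml/min. Third, I run 6 hours of 1% Triton X-100, 1 hour of deionized water and 2 hours of 1% SDS. Last, I wash extensively.

I should warn users against substituting 7 hours of Triton and 1 of SDS. With the apex off, my timing roughly halves the leftover DNA and removes DAPI-visible nuclear material at no evident cost to the matrix. Soaking is no better an option, since two weeks in Triton and ammonium hydroxide followed by nuclease removes DNA equally well but sacrifices about half the collagen and most of the glycosaminoglycan.

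Ahead of the first batch, I'll put a few filled and a few opened bladders through the same schedule. I'll look at DAPI staining, wall thickness, and DNA and collagen per dry weight, as hydration could shift the gap. I should expect around 40 ng DNA/mg wet weight even after opening, likely above the accepted 50 ng/mg dry weight. Anyone bound by that limit can try nuclease, but will have to find out whether it helps.

Users who need a closed organ should keep it whole, without assuming that gentler filling will spare it. For everyone else, the procedure will begin with cutting off the apex.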